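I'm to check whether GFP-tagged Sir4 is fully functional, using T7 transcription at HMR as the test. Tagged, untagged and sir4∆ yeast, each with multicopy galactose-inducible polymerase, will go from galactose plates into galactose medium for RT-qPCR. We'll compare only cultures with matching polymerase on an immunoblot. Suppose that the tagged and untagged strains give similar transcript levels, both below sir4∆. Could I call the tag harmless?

Unequal polymerase is the obvious worry, but the immunoblot requirement takes care of that.

What bothers me is the long unobserved stretch between switching the process on and measuring it. Short-lived states can come and go in such a gap without leaving a record. The PP7 coat protein, for unknown reasons, stays on its RNA hairpin for only seconds in cells, so widely spaced images miss most visits. That shares only a sampling problem with my assay, but it makes me ask what I'd be sleeping through.

I'd miss the hours when intact chromatin holds the polymerase off. Even the untagged strain leaks eventually, perhaps through brief openings during replication. A partly defective strain could then look much like it, and I might approve a damaging tag.

Normal repression at HMR is around 200-fold at two hours, but only about 2.5-fold after growth in galactose, which leaves little room to see a partial defect. So I couldn't call the tag harmless. I'll start from stocks kept off galactose, grow all three strains in 2% raffinose, and add 2% galactose at OD600 0.7. I'll sample beforehand and at 0.5, 1, 2, 4 and 8 hours. A harmless tag should match the untagged strain at two hours, with both far below sir4∆.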